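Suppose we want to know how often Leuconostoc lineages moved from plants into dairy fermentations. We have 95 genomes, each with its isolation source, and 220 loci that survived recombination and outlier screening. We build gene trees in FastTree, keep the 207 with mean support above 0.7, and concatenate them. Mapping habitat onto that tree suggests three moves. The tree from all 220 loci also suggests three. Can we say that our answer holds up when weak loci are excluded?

We cannot say so yet. Look at what we removed: thirteen loci. We have analysed almost the same alignment twice, so agreement is hardly surprising.

Why did so many pass? A threshold of 0.7 is a sensible start for IQ-TREE's SH-aLRT values, but FastTree's SH-like values tend to be much more generous. A filter that would have discarded roughly half our loci can end up discarding a handful. The evidence for that magnitude is narrow, so we should measure it on our own data.

We give each locus to `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. We take the mean across internal branches, zeros and all, divide by 100, and apply 0.7 again. Then we infer the concatenated tree in IQ-TREE, selecting models and searching several times independently.

Now map habitat again and compare with the full set. If many loci dropped out and we still count three moves, the agreement means something. If the count changes, report that it depends on locus choice, because the filtered tree is not automatically the truer one.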